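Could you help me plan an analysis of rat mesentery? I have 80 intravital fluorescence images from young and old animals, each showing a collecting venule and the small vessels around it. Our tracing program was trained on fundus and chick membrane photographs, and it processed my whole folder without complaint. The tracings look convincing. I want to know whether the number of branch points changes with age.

Begin by enlarging the tracing over the collecting venules. A program trained on other image types can draw one very thick vessel as a web of thin ones. The short links add many junctions and little length, so a convincing tracing with the right total length can still give up to roughly ten times the true count.

Pick several images from each age group and decide whether capillaries count. With the overlay hidden, have one person mark forks around the widest venules and in one patch of fine vessels. Then reveal the overlay. Each venule should have a single centerline, and each fork a single marker. Tally junctions from loops or cross-links inside the lumen, repeated markers, traced artifacts and missed branches separately.

Divide automated by manual counts in matching regions. If false junctions are rare and the ratio is similar at both ages, a relative comparison is reasonable. Otherwise, count by hand or retrain. The warning rests on limited skinfold chamber evidence, so your check will decide whether it applies to mesentery.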